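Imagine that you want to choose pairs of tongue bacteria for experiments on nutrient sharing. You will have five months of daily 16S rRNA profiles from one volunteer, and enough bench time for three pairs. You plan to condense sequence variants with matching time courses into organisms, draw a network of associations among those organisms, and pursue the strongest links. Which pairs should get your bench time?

Your choice depends on what each dot in that network represents. On the human tongue, some variants from different families travel in virtual lockstep. Condense them, and a pair you would want to test vanishes into a single dot. Condense nothing, and your best link might join two gene copies inside one cell.

So let correlation, in counts and proportions, suggest pairs. Then name the sequences with a curated oral database and BLAST them against whole genomes of those taxa and their relatives.

Does each fit a different taxon, with full-length cross-matches below about ninety percent? Draw two dots. Does one genome hold both? Pencil in one dot if the reads keep to its copy ratio, but leave two if the ratio shifts beyond noise or one flourishes alone. Are they similar, with no genome holding both? Draw the network both ways.

Even between distinct organisms, nutrient sharing is only a hypothesis, since they might simply occupy the same spot. Spend your bench time testing the three strongest links between clearly different taxa.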